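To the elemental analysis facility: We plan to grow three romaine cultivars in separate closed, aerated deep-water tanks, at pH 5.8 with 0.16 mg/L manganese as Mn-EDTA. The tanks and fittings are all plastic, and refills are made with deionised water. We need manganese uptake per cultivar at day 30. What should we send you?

Reply: Stray metal from plumbing is the usual concern, but your plastic fittings take care of that.

More important is that a closed tank invites you to assign one total, everything lost from solution, to one recipient. Totals overstate a component whenever others contribute. Ordinary antibody assays for the blood protein ANGPTL3, for instance, overstate its active three-chain form because they also count single chains.

Water samples would likewise count uptake together with any other manganese loss, flattering your cultivars. The share not found in plants varies from none to over half, for unconfirmed reasons, and can be large with your chelate and pH while other nutrients balance.

Please send young leaves, mature leaves and roots separately, with the total dry mass of each. Don't presume that roots hold any shortfall. We will sum mass times measured concentration to give uptake. If you can send only solutions, report depletion as an upper bound, with no fixed discount.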